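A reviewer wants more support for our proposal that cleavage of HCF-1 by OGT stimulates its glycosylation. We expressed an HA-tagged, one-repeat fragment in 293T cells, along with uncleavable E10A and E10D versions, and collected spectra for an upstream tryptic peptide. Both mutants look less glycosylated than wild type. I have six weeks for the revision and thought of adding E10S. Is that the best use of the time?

Another glutamate substitution would share the weakness of your first two. Glutamate 10 normally loosens the repeat's hold on OGT carrying UDP-GlcNAc. Replace it and the repeat binds more tightly without being cut, probably keeping OGT from the upstream sites. Your decrease could arise with no role for cleavage.

Spend the time on two other constructs. In one, retain the glutamate and convert threonines 17, 19, 21 and 22 to alanine so that OGT cannot dock there. In the other, remove the repeat. Check by blot that neither is processed, and include UDP-GlcNAc when comparing OGT binding across your panel.

Then measure your peptide again, treating wild-type precursor and product as separate samples. Report each glycoform over the sum of all forms, counting the unmodified one. If only E10A and E10D are low, withdraw the proposal. If both new constructs also fall, either cleavage or recruitment could be responsible. Run independent transfections, because the artifact's magnitude is uncertain, and describe trapping in cells as an inference.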